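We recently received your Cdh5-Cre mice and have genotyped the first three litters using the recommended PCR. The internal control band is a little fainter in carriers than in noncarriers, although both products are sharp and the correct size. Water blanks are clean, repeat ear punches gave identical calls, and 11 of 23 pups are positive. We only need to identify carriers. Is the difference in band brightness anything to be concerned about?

No, that is normal. In carriers, the Cre and control products compete for the same polymerase and nucleotides, so the control band often comes out a little fainter. Sharp bands of the right size, clean blanks and matching repeat calls show that the assay is working, and 11 of 23 fits the half expected from a carrier crossed to a noncarrier.

Keep the protocol as it is, include a known carrier, a noncarrier and a water blank in each run, and score by presence or absence:

1. A sample with both bands is a carrier.
2. A sample with only the control band is a noncarrier.
3. A sample with no control band should be repeated. Diluting crude lysate 1:5 or 1:10 often rescues it.

You can go ahead and use the calls from these three litters.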